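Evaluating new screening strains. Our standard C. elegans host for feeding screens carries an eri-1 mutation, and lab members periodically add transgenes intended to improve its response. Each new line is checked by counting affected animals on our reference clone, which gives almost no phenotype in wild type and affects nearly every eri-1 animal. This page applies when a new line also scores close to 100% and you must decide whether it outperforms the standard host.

1. Match reference and empty-vector culture densities, so that volume reflects dose.
2. Test eri-1 on 100%, 85%, 75%, 67% and 50% reference culture. Weak clones can sit just above a threshold, so twofold steps may overshoot.
3. Keep the strongest mix affecting about 5–20% of animals, because detecting improvement needs only a low baseline.
4. Go weaker only if 50% still affects most animals. The suggested window has little evidence behind it, so your counts take priority.
5. Compare both lines on one plate batch, since small dose differences can mimic improvement.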